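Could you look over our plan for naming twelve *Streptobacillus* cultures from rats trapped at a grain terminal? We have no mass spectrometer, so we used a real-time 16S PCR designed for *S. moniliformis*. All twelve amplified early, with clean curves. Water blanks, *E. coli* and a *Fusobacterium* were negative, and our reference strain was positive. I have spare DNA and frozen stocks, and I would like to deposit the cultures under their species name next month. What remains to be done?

Label all twelve "*Streptobacillus* sp." and sequence them before depositing. Your negative controls show that the assay rejects distant organisms. A sister species may share the primer sites and amplify just as cleanly, even at only about 90% genome identity.

Start with nearly complete 16S, including the variable first 300 bases, and compare it with type strains. Expect true members to be almost identical, and do not accept 98% as a match.

Next, align and concatenate *groEL*, *recA* and *gyrB*. Build a bootstrapped maximum-likelihood tree with type strains and several confirmed isolates. Name only those cultures that fall inside a species cluster, since a neighbouring branch could be another species.

For doubtful cultures, calculate average nucleotide identity against the type strain in both directions. The boundary is 95–96%, and anything that matches no type strain stays "sp."

Results differ between labs, and your primers may prove selective. Find out by running them on DNA from the nearest confirmed relative before relying on them for the next batch.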